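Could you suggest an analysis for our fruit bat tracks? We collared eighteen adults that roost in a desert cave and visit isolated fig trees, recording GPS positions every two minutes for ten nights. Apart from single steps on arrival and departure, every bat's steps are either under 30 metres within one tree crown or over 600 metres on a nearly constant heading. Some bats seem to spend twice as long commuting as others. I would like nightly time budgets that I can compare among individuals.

Fit one hidden Markov model with two movement states, transit and search, to all the bats together. Pooling gives the states the same meaning for every animal.

Such a model misleads when animals search both tightly within patches and loosely around them. The loose movement is partly counted as transit, by different amounts in different animals, and a comparison with a model containing two search states is then needed. Your bats, however, are either inside one crown or flying fast and straight. They have no stretches of intermediate, winding movement to misassign, so two states will serve.

1. Put the positions on a regular two-minute schedule, treating each bat's night as a separate track. Exclude time in the cave, and split tracks at long gaps so that interpolation does not invent straight flights.
2. Calculate step lengths and turning angles. Use gamma distributions for the steps and wrapped Cauchy distributions with mean zero for the angles.
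3. Run the fit from about 25 plausible random sets of starting values, and retain the converged result with the highest likelihood.
4. Decode the tracks with the Viterbi algorithm and map them as a routine check. Search should fall on the trees and transit between them. The lone arrival and departure steps just straddle a change of behaviour and need no state of their own.
5. For each bat and night, divide the intervals in each state by all usable intervals outside the cave. Give the minutes as well, since nights out differ in length.
6. Compare the bats, using variation among nights to express the uncertainty in each animal's mean.

If a bat consistently shows twice the transit time, you can read that as more commuting. Describe time in trees as putative foraging, because positions alone cannot separate eating figs from resting beside them.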